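A western blot is meant to measure one protein, recognised by antibody binding and size. For RUFY1, one antibody gives bands matching both known forms. Deplete RUFY1 from HeLa cells, though, and the lower band remains, since it belongs to another protein. Landing in the predicted place does not establish identity, and removing the supposed source is a stronger test.

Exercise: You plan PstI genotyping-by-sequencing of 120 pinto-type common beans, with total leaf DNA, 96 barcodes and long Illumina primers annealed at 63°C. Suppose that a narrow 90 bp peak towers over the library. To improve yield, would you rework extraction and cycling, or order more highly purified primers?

Solution: Only its position suggests that this peak is primer dimer, and anything equally long would run there too. Like the lower band, it can be credited to the wrong source, leaving you with costlier primers and the same poor library.

In bean, this product probably derives from mitochondrial DNA, to which the primers seem to anneal partially. A stray band can simply be ignored, but a stray amplicon consumes reagents, so rework the protocol. Release organelle DNA from ground leaf with 0.5% Triton X-100, sediment the nuclei for 10 minutes at 200 g, and extract those. Run about 24 two-step cycles with annealing at 72°C, and look for a diminished peak before gel selection.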